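A marker is declared specific after being tried against a limited set of alternatives, and new surroundings may contain others. The Legiolert test, for example, treats brown or turbid wells as Legionella pneumophila. Some plumbing harbours unrelated bacteria that change the wells in the same way, exaggerating the count until PCR establishes what grew.

Similarly, the G42 reporter identifies rapidly firing neurons in mouse neocortex, but tags a slower population in the olfactory cortex. Anyone trusting the tag there will expect the wrong physiology. In both cases, it takes a second kind of evidence to learn what has been marked.

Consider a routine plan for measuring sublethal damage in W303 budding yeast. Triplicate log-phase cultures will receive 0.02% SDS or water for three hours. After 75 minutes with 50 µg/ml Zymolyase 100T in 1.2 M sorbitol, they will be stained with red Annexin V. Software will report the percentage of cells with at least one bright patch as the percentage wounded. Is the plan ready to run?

A bright patch, like a brown well or a tagged neuron, is being accepted without corroboration. Its alternative source in yeast is the bud scar, where phosphatidylserine is exposed even without detergent. Roughly half the cells carry scars, so damage could be substantially overstated. The water control cannot fully correct this, since a scarred cell scores the same before and after wounding.

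The plan needs a chitin channel. Apply Calcofluor white after Annexin V and image both throughout each cell. Remove patches on ring-shaped scars from the count, but do not mask all chitin, because wounds accumulate it as spots. Report the percentage of cells with at least one remaining patch, and verify that mock patches fall mainly on rings.

Confirm permeabilisation in undigested cells, allowing for wounds that appear to reseal quickly when calcium is free. Incubate with DAPI for 15 minutes alone, with SDS, with 20 mM EGTA, and with both. High uptake only in the last tube supports wounding followed by rapid repair.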